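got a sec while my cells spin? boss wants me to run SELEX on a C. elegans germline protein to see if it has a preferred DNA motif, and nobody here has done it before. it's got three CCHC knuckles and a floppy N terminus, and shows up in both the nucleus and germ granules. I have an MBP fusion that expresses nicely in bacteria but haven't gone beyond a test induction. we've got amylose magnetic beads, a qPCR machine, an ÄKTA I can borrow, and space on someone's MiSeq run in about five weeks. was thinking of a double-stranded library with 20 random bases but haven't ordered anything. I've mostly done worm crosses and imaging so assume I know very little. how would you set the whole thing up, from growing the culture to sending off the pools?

Check with your boss before ordering, because CCHC knuckles and germ granules suggest RNA or single-stranded binding. For DNA, I'd run your 20-base library, with Illumina-compatible flanks, both double- and single-stranded (regenerated using a phosphorylated primer and lambda exonuclease).

Spend two weeks on protein. Induce a litre at OD600 0.6 with 0.2 mM IPTG and 50 µM zinc, overnight at 18°C. Purify on amylose in 1 M NaCl to help strip RNA, then desalt and run heparin. Avoid EDTA, which removes zinc. Leftover RNA can mask DNA binding, so check for an A260/280 below about 0.7 and no RNA on a stained gel. If some remains, try RNase or anion exchange, then recheck RNA and solubility.

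Mix 10 pmol bead-bound protein with 100 pmol library for 30 minutes in buffered 100 mM NaCl with poly(dI-dC). Wash three times, heat-elute and amplify, stopping before the qPCR plateau. Do four rounds alongside MBP alone, matching any RNase treatment.

In week five, index every round and the starting library, aiming for 200,000 reads each.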